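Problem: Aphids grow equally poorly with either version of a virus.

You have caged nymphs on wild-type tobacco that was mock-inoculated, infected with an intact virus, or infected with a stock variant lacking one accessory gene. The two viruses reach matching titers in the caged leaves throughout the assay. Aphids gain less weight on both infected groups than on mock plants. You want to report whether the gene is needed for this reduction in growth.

Diagnosis: Similar growth can mislead when a host mutation, such as a silencing defect, has been used to bring a weak virus up to full titer. That mutation can change the reason aphids grow poorly, from feeding deterrence to toxicity, without changing their weights. Feeding recordings and recovery tests on healthy plants are then needed. Your viruses already accumulate equally in wild-type tobacco, so there is no substitute background to validate, and the direct comparison is appropriate.

Action: Calculate each nymph's relative growth rate as (ln final weight − ln initial weight)/days. Average the nymphs that shared a plant, and compare the three treatments with plants as replicates. Give a confidence interval for the difference between the viruses, because a nonsignificant test alone does not show equivalence.

If the deletion variant clearly reduces growth relative to mock, report that the gene is not required for reduced growth in this host. The interval shows how large a contribution could have gone undetected. Word the conclusion in terms of growth, which is what you measured.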